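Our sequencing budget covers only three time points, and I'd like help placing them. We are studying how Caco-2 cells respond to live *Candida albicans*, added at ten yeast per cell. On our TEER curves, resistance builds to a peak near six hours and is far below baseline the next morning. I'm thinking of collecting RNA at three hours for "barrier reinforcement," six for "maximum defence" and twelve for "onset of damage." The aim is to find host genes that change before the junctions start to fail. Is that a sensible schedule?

Hold off on sequencing until you have dated junction failure another way. Live yeast, including harmless ones, inflate TEER for about the first six hours. They may add resistance as they collect on the surface, although metabolic effects remain possible. Junctions can be coming apart beneath that rise, so your "maximum defence" sample could already be damaged. There is no accepted factor for subtracting the effect. Run this pilot first.

1. Select sound monolayers by TEER before inoculating.
2. Set up medium controls, *C. albicans* at 0.1 and 10 per cell, and a harmless yeast at both doses. A dose-related rise shared by the species points to a nonspecific effect.
3. Add Lucifer Yellow to every apical chamber at 1 mg/mL when you inoculate. Its passage is the main measurement. Record basal fluorescence, F, immediately and every hour for no less than seven hours, exciting at 425 nm and detecting at 540 nm.
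4. Work out 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), which allows for the dye that healthy layers pass. Note when it first stays reliably above 100.
5. Blot membrane-enriched extracts from parallel inserts for ZO-1 and occludin at two, four and six hours. Stain ZO-1 too, looking for gaps, broadening or zigzag borders. Dye takes time to accumulate, so protein loss may precede clear leakage by a few hours.
6. Assay cell death throughout, because leakage points to junctions only while the cells are intact.

Then collect RNA once before any protein or flux change, once as those changes begin, and once when leakage is established, each with a time-matched control. Expect the first two to fall earlier than your curve suggests. The overnight TEER decline remains usable evidence of barrier loss, but drop the labels "reinforcement" and "defence" unless flux and proteins support them.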